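## When a target is promised

Visual search experiments often estimate subsequent search misses (SSM), the drop in detecting one target after finding another, against a single-target baseline. That baseline can move on its own.

This happens in students searching for Ts among Ls, with a 15-second limit, no empty displays and no accuracy feedback after practice. Those told to expect "1 or 2" targets find more lone targets than those told "0, 1, or 2", and find both targets of a pair about as often. Their SSM, measured by the formula below, can be roughly three times as large. Comparing SSM scores alone would wrongly suggest that they do much worse on two-target displays.

Wording is the likely reason, though not an established one, since recruitment period and project also differ. Running both wordings side by side will settle it.

## Why the baseline rises

Searchers promised a target find more lone ones at least partly because they search longer when they have found nothing. Most miss a hard lone target only by timing out. They also make more false clicks on those displays, so greater willingness to click doubtful items may contribute.

A higher baseline enlarges the estimate because SSM is the shortfall from that baseline. One of several measures is:

SSM = P(hit easy target alone) × P(hit hard target alone) − P(hit both together).

This does not tell you which baseline is right. Saying that zero is possible misleads people when no display is empty, and could equally be depressing their baseline.

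## Checking your wording

Report the exact instructions, and give single-target and dual-target accuracy separately. When SSM differs, check which component moved.

To test your task, randomly assign the two wordings on identical displays, counting timeouts as lasting the full limit. Longer searches on misses and a higher baseline, with similar dual-target accuracy, mean that your estimate depends on wording. More hits and false clicks without longer searches point to greater willingness to click doubtful items.

## Other searches and other outcomes

Don't assume that the pattern carries over to tasks with truly empty displays, trial-by-trial feedback, different time limits, near-perfect accuracy or professional searchers.

In this T-among-L task, saying "1 or 2" is fine when your outcome is raw dual-target accuracy. It is also right when searchers in the real task know that a target is always present, since their persistence is part of what you are modelling.

## Choosing the instructions

Choose wording that matches the expectations you mean to study, and hold it constant across the groups you compare. Check the single-target baseline before reading a larger SSM as poorer second-target detection.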